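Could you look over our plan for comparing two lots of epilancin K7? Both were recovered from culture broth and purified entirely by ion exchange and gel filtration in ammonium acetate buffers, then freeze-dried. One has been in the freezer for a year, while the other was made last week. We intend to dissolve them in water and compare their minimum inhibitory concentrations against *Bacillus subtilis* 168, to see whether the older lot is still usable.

Your plan is sound. Epilancins handled in trifluoroacetic acid can seem misleadingly weak and call for repeated lyophilization from 2 mM HCl. Yours were purified solely in ammonium acetate, so that step is unnecessary.

Reconstitute both lots in sterile water and measure their concentrations. On one plate, run replicate twofold series from 20 to 0.01 µM with a shared inoculum of 10⁵ CFU/mL, plus growth and sterility controls. Read them after 18 hours at 37 °C. Keep using the older lot if its endpoint lies within one dilution of the newer lot's.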